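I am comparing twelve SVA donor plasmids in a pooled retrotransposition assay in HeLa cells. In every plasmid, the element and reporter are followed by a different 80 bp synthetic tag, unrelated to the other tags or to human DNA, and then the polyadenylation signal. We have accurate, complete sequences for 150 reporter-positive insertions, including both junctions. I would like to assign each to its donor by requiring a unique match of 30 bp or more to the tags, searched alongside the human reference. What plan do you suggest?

A hasty tally could misassign insertions by using the element or reporter sequence that the donors share. Your tag rule avoids that, and you can apply it as written.

Length and uniqueness filters do cause losses when tracing natural SVAs. There, the only inherited flank may be about 9 bp of the parent's target-site duplication, and longer flanks may also occur in sibling insertions in the reference. Those cases require comparison with parental flanks and exclusion of the copied hits.

Your donors, however, each place a distinct 80 bp synthetic tag before the polyadenylation signal. Copying starts from the transcript's 3′ end, so an insertion that reaches the reporter should already contain the whole tag. That is well above your cutoff, and no reference insertion can carry it. Accepting tiny matches would only invite errors.

Extract the sequence between reporter and tail, search it against the combined reference, and assign each unique match of at least 30 bp. Count each integration site once, list any failures as unassigned, and adjust donor totals for their abundance in the plasmid pool.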